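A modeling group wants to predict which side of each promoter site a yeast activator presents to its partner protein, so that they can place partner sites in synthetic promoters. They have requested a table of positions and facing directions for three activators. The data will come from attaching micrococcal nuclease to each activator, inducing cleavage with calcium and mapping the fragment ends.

Fragment ends record where the nuclease can reach from its attachment point. Sidedness therefore depends on that point, so tag the terminus held nearest DNA. Reach must also suffice, so give every activator about 33 linker residues, including 3×FLAG. Eight may silence cleavage without improving precision. Because stray cuts accumulate, build the table from roughly 30-second digests, admitting late, poor-motif peaks only after independent validation. Assign direction from one-sided cutting at strong motifs, and mark symmetric patterns unresolved. Evidence for this geometry is slim, so check known targets before designing promoters.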